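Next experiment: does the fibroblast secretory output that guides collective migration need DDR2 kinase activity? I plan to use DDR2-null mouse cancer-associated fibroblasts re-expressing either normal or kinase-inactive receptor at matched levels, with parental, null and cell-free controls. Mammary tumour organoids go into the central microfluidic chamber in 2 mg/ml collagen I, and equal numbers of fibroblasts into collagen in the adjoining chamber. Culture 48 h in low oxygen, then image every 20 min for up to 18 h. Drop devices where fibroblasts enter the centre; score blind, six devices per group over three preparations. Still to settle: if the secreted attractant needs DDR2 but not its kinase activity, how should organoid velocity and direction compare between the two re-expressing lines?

Organoid tracks respond to both chemical gradients and collagen architecture. Fibroblasts could therefore guide movement by pulling on the adjoining gel, even without entering the central chamber. With no secreted attractant at all, this would require fibre alignment strong enough to reach and steer the organoids. Remodelling is strongest near the fibroblasts, however, and the chamber boundaries limit force transmission, whereas proteins readily diffuse across such distances in 48 hours. Mechanical guidance is thus the less likely explanation, and reflectance imaging of central collagen would check it.

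Organoids can also move by themselves in low oxygen, which could make two ineffective lines look equally rescued. The null and cell-free groups reveal that baseline, so equality counts as rescue only if both lines exceed it.

If the attractant needs DDR2 but not its kinase activity, the kinase-inactive and normal re-expressing lines should give similar organoid velocities and a similar directional bias towards the fibroblast chamber. Both should approach the parental result, while null fibroblasts should give slower or less directed movement, closer to the cell-free control. A kinase requirement would instead make the kinase-inactive line resemble the null.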